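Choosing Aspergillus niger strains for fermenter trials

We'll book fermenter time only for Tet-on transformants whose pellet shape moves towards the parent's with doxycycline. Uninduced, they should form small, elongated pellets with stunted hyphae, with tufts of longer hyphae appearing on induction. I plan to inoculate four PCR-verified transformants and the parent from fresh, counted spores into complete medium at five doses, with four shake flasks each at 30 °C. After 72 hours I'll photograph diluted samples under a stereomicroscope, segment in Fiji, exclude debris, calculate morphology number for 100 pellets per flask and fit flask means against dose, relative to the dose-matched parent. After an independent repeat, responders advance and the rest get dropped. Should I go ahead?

Dropping a strain is final here, so we should ask how a real responder could look flat. Doxycycline loses some activity over 72 hours, but pellet architecture is largely established in the first day or two, and five doses give us some margin. A small molecule diffuses half a millimetre in roughly ten minutes to an hour, much faster than pellets grow. Counted spores limit inoculum effects, and the dose-matched parent covers effects of the drug itself.

Then we come to the score. Morphology number is normally the equivalent circular diameter divided by the longest diameter, multiplied by solidity and divided by aspect ratio. It is dimensionless, so growing larger earns nothing. Becoming rounder raises it, while growing tufts lowers it by reducing solidity and extending the longest diameter. We expect induction to cause both changes at once.

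Let's put rough, illustrative numbers on them. A smooth, stunted pellet with an aspect ratio of 1.5, solidity of 0.95 and diameter ratio of 0.8 scores about 0.51. An induced pellet that rounds to an aspect ratio of 1.2, but whose tufts lower solidity to 0.75 and hold the diameter ratio near 0.8, scores about 0.50. These visibly different pellets get practically the same number. If tufts appear before the core rounds, the score could even move away from the parent's as hyphal growth recovers.

Measuring 100 pellets per flask would only make that cancellation more precise, and an independent repeat would probably reproduce it. The photographs, however, already contain what we need to separate the effects.

I would keep the cultures and imaging and change the selection rule. Fit pellet area, aspect ratio and solidity separately against dose, relative to the matched parent, and advance strains whose size or elongation reproducibly approaches the parent's, allowing solidity to fall as tufts appear. I can't say how complete the cancellation would be, but I am fairly confident that morphology number alone risks discarding real responders.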